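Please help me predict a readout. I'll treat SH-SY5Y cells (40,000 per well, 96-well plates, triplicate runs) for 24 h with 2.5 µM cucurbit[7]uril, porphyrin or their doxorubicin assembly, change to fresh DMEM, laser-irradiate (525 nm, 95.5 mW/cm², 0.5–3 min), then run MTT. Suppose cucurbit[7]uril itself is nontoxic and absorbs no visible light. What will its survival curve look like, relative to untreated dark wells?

Photodynamic killing requires a molecule that absorbs light and passes the energy or an electron on to form reactive oxygen species. MTT then reports the loss of metabolically active cells. Cucurbit[7]uril absorbs nothing at 525 nm and is nontoxic by your assumption, so its wells should behave like cells given light alone.

Could that light do harm by itself? Your exposures deliver about 3–17 J/cm². Over a 0.32 cm² well, that is roughly 30 mW, or 5.5 J at the longest time. Water and a cell monolayer absorb very little green light. Even if phenol red absorbed a quarter of it, 100 µL of medium would warm by only about 3°C with no heat loss, and by less in practice. A rise that small and brief will not kill cells. Flavins, the main natural photosensitizers in cells and DMEM, absorb chiefly in the blue and ultraviolet, so direct photodamage should also be slight at this dose.

Expect an essentially flat curve at about 100% of the untreated dark wells from 0.5 to 3 minutes, with ordinary MTT scatter of roughly 5–10%. Against that baseline, a decline with increasing exposure in the porphyrin or assembly wells can be attributed to light activation of the drug.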